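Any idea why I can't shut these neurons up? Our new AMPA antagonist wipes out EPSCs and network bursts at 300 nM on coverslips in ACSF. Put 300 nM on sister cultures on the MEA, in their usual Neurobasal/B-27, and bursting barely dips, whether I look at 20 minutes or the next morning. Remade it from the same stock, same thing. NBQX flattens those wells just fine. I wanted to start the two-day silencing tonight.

The likeliest culprit is the medium weakening your antagonist, probably through binding to the albumin in B-27. ACSF has no protein, so 300 nM there can mean far more free drug than 300 nM in medium. Failure at 20 minutes argues against slow degradation, and NBQX shows that bursting in those wells still depends on AMPA receptors.

This afternoon, run a cumulative series on spare MEA wells at 0.3, 1, 3 and 10 µM, allowing 15 to 20 minutes per step. Keep DMSO at or below 0.1%, include a vehicle well and check for precipitate. Add small volumes premixed in each well's own medium, since a medium change alone disturbs firing. Take the lowest concentration that abolishes bursts and use two to three times that, if solubility and selectivity allow.

To confirm the cause, test 300 nM on a coverslip in ACSF and after 15 minutes at 37°C in your Neurobasal/B-27, with drug-free medium as a control. Use the full medium, since albumin may not be the only cause. If it weakens EPSC block, you have the likely answer. If it doesn't, the MEA network may simply need more complete block, particularly if it is denser or warmer, and the same titration should fix that. Loss to plastic is also possible, so use low-binding tubes and dilute just before dosing. I wouldn't remove B-27 for two days, because it might not restore block and the stress would confound your experiment.

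You can start tonight if the titration gives you a block that holds for a couple of hours. Record tomorrow morning and at 24 and 48 hours, include drug in any feed, and keep a spare well to check recovery after washout. Returning bursts could reflect either drug loss or homeostatic compensation, so test whether medium from those wells still blocks EPSCs on an untreated coverslip. If the titration is unconvincing and you just need the silencing, use NBQX at the concentration that already works, typically 10 to 20 µM.

Watch spike rates as well as bursts, because AMPA block can leave neurons firing independently. Adding 50 µM D-AP5 removes NMDA-driven activity, while 1 µM TTX is the better choice if you need no action potentials at all.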